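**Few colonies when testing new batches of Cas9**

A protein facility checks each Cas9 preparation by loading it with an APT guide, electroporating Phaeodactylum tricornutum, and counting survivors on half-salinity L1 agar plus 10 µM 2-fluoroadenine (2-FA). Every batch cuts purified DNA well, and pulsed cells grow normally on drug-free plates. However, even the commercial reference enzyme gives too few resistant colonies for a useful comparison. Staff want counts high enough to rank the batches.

**Likely cause:** The selection agar contains no adenine. On 2-FA alone, many new APT knockouts never become colonies, which makes a good enzyme look weak.

**Main fix:** Supplement the agar with adenine at 5 µg/ml. Expect appreciably better recovery with selection intact. Do not reject this because adenine inhibits the wild type or because the mutants are missing its salvage enzyme. Both arguments lead to the poorer medium. Adenine may ease residual drug toxicity through other purine pathways, but that is unproven.

**Repeat the assay as follows.**

1. Hold pulsed cells without the drug so that APT made before editing can decay. Start with two days, and use the same interval for every batch.
2. To each litre of half-salinity L1 agar, add 5 mg of adenine free base and 1.53 mg of 2-FA.
3. Spread each entire transformation over a range of densities to find one that yields distinct colonies without background growth.
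4. Incubate for no less than two weeks. Count and restreak the colonies, then check both copies of APT for mutations.
5. Multiply each count by the proportion verified as edited, and divide by the number of cells spread. Compare batches using this value.

**Confirm the fix:** The size of the improvement is not well established. Measure it by sharing one reference transformation equally between the old and new agar. Cells given Cas9 without a guide should produce no colonies on either. If they do grow, examine the plating density and drug stock. Continue to measure survival of the pulse on plain medium, because adenine itself suppresses unedited cells.

**Cautions:** Neither the dose nor the holding period is a proven optimum. Leave adenine out of wild-type stock cultures, and do not presume that this fix carries over to another alga or selection marker.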